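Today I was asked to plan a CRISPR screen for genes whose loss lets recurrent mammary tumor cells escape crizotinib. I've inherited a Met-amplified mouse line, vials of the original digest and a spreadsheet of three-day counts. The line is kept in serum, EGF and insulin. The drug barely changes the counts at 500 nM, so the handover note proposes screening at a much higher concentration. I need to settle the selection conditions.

Before raising the dose, I need to know whether the untreated cells multiplied. Their medium has no added hepatocyte growth factor (HGF), and Met-amplified cells can still need that ligand despite serum, EGF and insulin. If they were idling, the weak response tells me little, and more drug could make this a screen for off-target toxicity.

I'll thaw the digest directly into 250 ng/mL HGF, keeping a smaller portion without it. I'll also compare Met copy number with the original material by qPCR, since the inherited line may have drifted.

My pilot will cross HGF or no HGF with vehicle or 500 nM crizotinib for three days, including a non-amplified line. I'll calculate log2(final count/starting count) and compare within each medium. If HGF raises both doublings and phospho-Met, and the drug reverses both, I'll bank cells and screen at the lowest HGF dose that preserves growth and amplification.

The evidence is slight and other labs don't consistently see this, so my pilot has to decide. If the cells show drug-sensitive growth unaided, I'll leave HGF out.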